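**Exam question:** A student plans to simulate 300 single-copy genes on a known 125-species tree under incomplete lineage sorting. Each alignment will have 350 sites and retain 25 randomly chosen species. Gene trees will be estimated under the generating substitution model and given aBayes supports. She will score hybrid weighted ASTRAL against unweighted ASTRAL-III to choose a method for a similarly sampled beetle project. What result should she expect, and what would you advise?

**Model answer:** Substitution model misspecification, the usual concern, is excluded because she will fit the generating model. More important is that every replicate observation covers just a small fraction of the system. An advantage established with modest gaps cannot safely be extrapolated to severe ones, where the order of methods may change.

Keeping 25 of 125 species leaves 80% missing. Short alignments give noisy trees, which suggests that weighting should win, as it does with 20–60% randomly missing. At 80%, however, ASTRAL-III may come out ahead. This is an empirical pattern of unknown cause, and gene number or software version could alter it. She should not dismiss such a reversal as a scripting mistake, or infer that weighting is generally useless.

She should add Asteroid and unweighted ASTER, estimate trees and supports from the reduced alignments, and compare Robinson–Foulds errors over paired replicates. For the beetles, she should check both the amount and the pattern of absence. Clade-restricted loci favour support-weighted ASTRID, whereas scattered absences of 80% or more call for Asteroid and unweighted ASTER alongside ASTRAL-III, which can itself become unreliable above 90%.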